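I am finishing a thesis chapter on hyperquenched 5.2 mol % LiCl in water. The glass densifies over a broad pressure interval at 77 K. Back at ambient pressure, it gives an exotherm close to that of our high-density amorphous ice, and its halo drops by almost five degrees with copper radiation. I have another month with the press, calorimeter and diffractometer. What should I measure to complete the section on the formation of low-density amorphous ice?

Writing that section now could name a product you never made. A solute-dominated glass can densify in a broad step, then release heat and expand near water's transition temperature simply because it regains mobility. Your composition lies around the likely crossover, so the priority is to learn whether the dense glass retains a separate, lower glass transition.

1. Prepare compositions bracketing yours, plus pure water and a concentrated reference.

2. Pressure-anneal them to make the dense state's transition visible. Warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench.

3. Heat at 30 K/min just through the first exotherm, stopping before crystallization. Spend 30 minutes near 128 K to bring out any weak low-density transition, then cool and rescan.

4. Magnify both traces. Polyamorphism should give a transition near 120 K, a spike and the exotherm, followed on rescanning by a feeble transition at 128–136 K. Relaxation should give a step roughly ten times that feeble one, near 140–142 K in both traces and matching the concentrated reference. Its exotherm starts abruptly but is broad and asymmetric. Give the first scan the most weight, since polyamorphic glasses made from frozen solutions can also have a large rescan step near 140 K.

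5. Vary the heating rate q over 10–50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset and R the gas constant. Expect activation energies E around 20–40 kJ/mol for water-like glass and 60–90 kJ/mol for solute-dominated glass.

6. Take diffractograms about every 2 K. A jump with coexisting halos supports polyamorphism, and drift across about 10 K favors relaxation. Salt-broadened halos can overlap and imitate drift, so require calorimetric agreement.

If relaxation fits, write that the densified glass relaxes continuously toward its ambient-pressure structure, although a hidden sharp component remains possible. Avoid calling it low-density amorphous ice. Reports conflict across preparation routes, so test the boundary in your own series.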